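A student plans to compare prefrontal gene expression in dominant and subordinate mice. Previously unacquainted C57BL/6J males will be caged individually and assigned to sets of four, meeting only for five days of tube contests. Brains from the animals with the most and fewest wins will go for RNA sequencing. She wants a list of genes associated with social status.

1. Why might her gene list mislead?

Such males have unstable ranks during a week of tube-only testing, so she risks comparing animals labeled by chance.

2. What could improve the labels?

Ranks are steadier after a resident-intruder round robin, in which every pair meets in both home cages. Support is limited and laboratories' findings differ, so she must verify stability herself.

3. When should she collect tissue?

She should collect once a set's ranks remain identical for at least four round robins. Failing that, she should postpone collection, try the encounters and test again.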